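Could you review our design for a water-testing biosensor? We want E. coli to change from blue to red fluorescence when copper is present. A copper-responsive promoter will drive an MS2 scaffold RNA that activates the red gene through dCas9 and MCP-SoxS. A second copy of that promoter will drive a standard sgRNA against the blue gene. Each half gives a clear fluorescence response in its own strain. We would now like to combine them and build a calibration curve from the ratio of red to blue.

Your two signals arise when guides load into dCas9 and carry it to their reporters. In separate strains, each guide has that protein to itself. Together they must share it, and a standard sgRNA appears to win. Blue could fall as intended while much of the red response disappears.

The activator's share of dCas9 is roughly Ka·A/(1 + Ka·A + Kr·R), where A and R are free activating and repressing guide concentrations and Ka and Kr are their affinities. A much larger Kr lets a little sgRNA crowd out the activator, whether or not it has a target.

I would proceed as follows.

1. Make the essential change first by moving the blue-targeting spacer onto the activator's scaffold. Use, for example, b2 with one 3′ MS2 hairpin for both.
2. Aim the activator about 81 bases upstream of the red transcription start, and aim the repressor downstream of the blue promoter. It will still recruit SoxS, but in that position it represses anyway.
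3. Provide enough MCP-SoxS for both guides. Watch copper-free samples, because more may raise background too.
4. Use moderate guide expression with low leak, as even matched guides can saturate dCas9.
5. In a test strain with independent inducers, read both colours with neither guide, each alone and both induced. Confirm that blue is repressed at your chosen site.
6. Repeat with a repressing guide that binds nowhere. Red should be unaffected by its induction. If red drops, turn that guide down while keeping blue repression adequate.
7. Restore copper control, repeat the targetless comparison at your highest copper concentration, and then calibrate.

Adding dCas9 is a weaker remedy, since it is predicted to help only partly and becomes toxic at high levels. Some groups do get mixed scaffolds to work, and the affinity explanation comes from modelling, so let these controls decide whether your sensor is ready.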